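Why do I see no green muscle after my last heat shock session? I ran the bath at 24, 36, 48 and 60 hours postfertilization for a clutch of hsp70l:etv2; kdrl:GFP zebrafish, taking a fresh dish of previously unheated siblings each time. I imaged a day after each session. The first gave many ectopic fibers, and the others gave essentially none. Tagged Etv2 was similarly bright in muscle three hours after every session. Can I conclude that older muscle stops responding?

Yes, that is the sensible reading. A blank trunk would be ambiguous if the same embryos had gone through all four sessions. Etv2 is normally transient, and inducing it repeatedly can remove the ectopic reporter signal that an early pulse creates. But you took a fresh dish each time, so every embryo had exactly one induction, and there was no earlier response for a later shock to undo.

What you have is an ordinary age series. The tag shows that older muscle still makes the protein, and the fixed interval before imaging gave each group equal time to turn green. Your result also fits the usual competence window for fast muscle, which is about 22 to 30 hours postfertilization.

Go ahead and plot ectopic fibers per embryo against age at induction, and repeat with independent clutches and the usual heated siblings lacking the Etv2 transgene. To locate the boundary more precisely, add dishes at two-hour steps between 24 and 36 hours. Report that muscle loses its ability to activate kdrl:GFP under these induction conditions as it ages.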